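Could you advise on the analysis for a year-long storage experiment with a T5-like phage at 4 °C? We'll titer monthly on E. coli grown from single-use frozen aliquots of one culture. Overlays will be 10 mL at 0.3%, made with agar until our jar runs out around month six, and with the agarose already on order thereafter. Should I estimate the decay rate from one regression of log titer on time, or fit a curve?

Drift in the host is the standard concern over a year, and your frozen aliquots deal with it. Before choosing a model, though, notice that part of the measuring system changes partway along your time axis.

A count of plaques depends on the gel as well as the sample. Stronger gels tend to return fewer, probably because they restrain the particles' movement, so a change of gel can pass for a change in the sample.

Here the switch to agarose could remove about a third of the count, or 0.2 log, from month six onward. A line would overstate decay, and a curve might suggest that a stable stock had suddenly begun to fail.

Agarose can't stand in for agar at the same percentage: along with the lower counts, plaques can be half as wide. Order enough ordinary agar for the whole year. Before time zero, test 0.3% against 0.2% and 0.5%, in duplicate on three days, to confirm that its count lies on the plateau, as the traditional 0.5–0.75% can read severalfold low. Then keep that recipe and volume for every time point, and start with the single regression.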